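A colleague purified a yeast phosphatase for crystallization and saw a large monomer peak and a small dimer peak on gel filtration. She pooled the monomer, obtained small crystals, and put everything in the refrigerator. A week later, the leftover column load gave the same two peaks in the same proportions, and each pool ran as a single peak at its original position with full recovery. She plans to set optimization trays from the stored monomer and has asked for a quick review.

Her plan is sound. Stored pools become a problem when monomer and dimer slowly interconvert. In that case, a few days at 4 °C can turn a scarce dimer into a plentiful one, and the species need separating just before trays are set, since only one may crystallize, and only while fresh. Here, a week changed neither the ratio in the load nor the purity of either pool. Ageing would supply no extra dimer, and another separation would only cost protein. She should optimize with the monomer she has.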